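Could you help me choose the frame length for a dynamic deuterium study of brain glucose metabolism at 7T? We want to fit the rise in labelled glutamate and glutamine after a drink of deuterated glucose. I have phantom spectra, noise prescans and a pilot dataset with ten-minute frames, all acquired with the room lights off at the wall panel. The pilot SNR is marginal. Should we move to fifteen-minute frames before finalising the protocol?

First find out whether some of that noise is avoidable. A wall panel can leave lighting drivers powered, and they may interfere near 46 MHz even when proton images are clean. Comparing a lit room with a dark one misses anything present in both. Your reference must be the lighting isolated at its circuit breaker.

1. Ask facilities to find and label that breaker, which may be in the technical room. Confirm that you may operate it and that oxygen monitoring, ventilation, the intercom and emergency lighting stay available.
2. Load the phantom, shut the RF door and record deuterium noise without transmitting, at fixed gain and bandwidth.
3. Cycle several times through lights on, panel off and breaker off, so that drift cannot mislead you. Examine each channel's standard deviation and spectrum, and the covariance between channels.
4. Calculate R, the panel-off standard deviation divided by the breaker-off value. Your present arrangement keeps 1/R of the available SNR and needs R² times the averaging.

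If R were 1.2 under participant loading, ten minutes with the breaker off would match about fourteen minutes now, nearly all you hoped to gain. The practice comes from a single installation, however, so rely on your own measurement. If there is no repeatable difference, keep using the panel.

Otherwise, at each session, settle the participant, warn them about the darkness, close the door and switch off the breaker. Confirm that you can still monitor them. Check a short noise scan against a similarly loaded breaker-off reference, and investigate other equipment and the door seal if it is high. Restore power after acquisition, before bringing them out.

Repeat your prescans, phantom calibration and pilot in that state, since phantom-derived coil weights assume similar noise covariance. Then multiply the pilot frame length by (target SNR / pilot SNR)² to get the length you need. Retest after any lighting changes.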